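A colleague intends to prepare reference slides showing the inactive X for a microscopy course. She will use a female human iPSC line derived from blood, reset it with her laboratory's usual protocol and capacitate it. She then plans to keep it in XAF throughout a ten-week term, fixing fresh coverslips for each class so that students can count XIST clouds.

Slides made late in the term could be labeled as showing an inactive X while displaying few of its marks. Faster loss in XAF than in E8 is established for chemically reset H9-EOS cells, where XAF cultures run out of XIST in around seven weeks. That warrants a check in her iPSCs.

She should start the main culture in E8, after freezing cells and taking baseline RNA and coverslips. Before depending on a term-long culture, she should carry one XAF well from that batch, split with the same reagent, and compare XIST and H3K27me3 in both media against baseline at weeks three and seven.

The slides should combine XIST RNA-FISH with H3K27me3 immunostaining, and the answer key should define an eroded nucleus as one that has neither the cloud nor the domain. An XACT signal would not disqualify a nucleus, as it can sit on a chromosome with both marks.

Because E8 is no guarantee against eventual erosion, I recommend fixing the course material from an early E8 passage.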